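Attaching sugar chains to a carrier protein is a job often given to E. coli K-12, which makes no O-antigen chain of its own and so seems a blank slate. Its leftover genes for that chain can nevertheless leave most of the carrier bare, possibly by competing for ingredients.

Yeast geneticists face a different surprise. Certain genes favour their own inheritance by killing spores that lack them. In a supposedly uniform stock, a related gene can become an antidote, probably by copying part of the killer's sequence, and make the killer look feeble. In both cases, genes that nobody was studying shape the result.

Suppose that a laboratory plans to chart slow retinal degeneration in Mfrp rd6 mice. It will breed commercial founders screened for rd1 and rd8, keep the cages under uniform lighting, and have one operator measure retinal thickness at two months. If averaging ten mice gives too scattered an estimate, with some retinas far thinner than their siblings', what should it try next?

Here again, a stock has been checked at only a few sites. Unexamined genes can still act, and adding replicates merely measures their influence more precisely. The purchased mice take the place of the microbes, and a second mutation takes that of the leftover genes or the antidote. The direction differs, however, because this passenger would exaggerate the effect under study.

The specific suspect is Pde6b rd10, which can be present in commercially sourced rd6 colonies. The rd1 test examines exon 7 and misses this change in exon 13. Mice with two copies lose the layer of photoreceptor nuclei by six weeks. The laboratory should sequence exon 13 in founders and outliers, rebuild from noncarriers, and image new litters by optical coherence tomography at four and six weeks. If outliers remain unexplained, the next step is to sequence whole genomes of affected and unaffected relatives.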